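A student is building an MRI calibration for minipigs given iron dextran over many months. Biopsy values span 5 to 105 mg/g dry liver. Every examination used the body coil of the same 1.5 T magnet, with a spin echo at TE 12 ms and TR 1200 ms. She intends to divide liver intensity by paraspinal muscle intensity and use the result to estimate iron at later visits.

**Question 1. When can a muscle denominator make such estimates worse?**

It can do so when a steady scanner leaves little scaling variation to cancel and the muscle contributes fluctuations of its own. This matters chiefly at short TR with iron below about 34 mg/g, where undivided liver intensity is the better starting point. Weak muscle signal at short TR is a plausible but untested explanation.

**Question 2. Should this student change her plan?**

No. Her TR is 1200 ms, so the short-TR penalty does not apply. Paired with TE 12 ms, that timing suits the ratio across her wide iron range, although any advantage over liver alone is likely to be slight.

**Question 3. How does she finish the calibration?**

She takes mean intensities from regions of about 10 × 10 mm in vessel-free liver and muscle on one central slice. She fits ln(iron) = a + b × (liver/muscle), treating animal as a random effect for repeat visits, and exponentiates to predict. Because supporting evidence is limited, she withholds each pig in turn and plots its percentage differences from biopsy.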